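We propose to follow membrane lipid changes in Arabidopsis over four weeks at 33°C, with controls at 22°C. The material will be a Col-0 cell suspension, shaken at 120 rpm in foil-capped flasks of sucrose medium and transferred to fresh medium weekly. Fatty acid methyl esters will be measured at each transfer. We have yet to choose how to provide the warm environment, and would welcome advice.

Reviewers may fear that a month in culture will exhaust the nutrients, but weekly transfers remove that concern.

Long heat treatments also raise the question of whether warming brings desiccation with it. Potted Arabidopsis kept above about 32°C needs at least 80% relative humidity, probably because hot, drier air takes water from leaves faster than roots replace it. Failure in an ordinary chamber therefore says little about its true heat limit.

That problem requires tissue exposed to the air and supplied with water from elsewhere. Your cells are immersed in medium, with no transpiring leaves and no roots to fall behind, so the humidity requirement for potted plants doesn't apply. Use an ordinary shaking incubator at 33°C and a matching one at 22°C, both at ambient humidity, and sample on the schedule you propose.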